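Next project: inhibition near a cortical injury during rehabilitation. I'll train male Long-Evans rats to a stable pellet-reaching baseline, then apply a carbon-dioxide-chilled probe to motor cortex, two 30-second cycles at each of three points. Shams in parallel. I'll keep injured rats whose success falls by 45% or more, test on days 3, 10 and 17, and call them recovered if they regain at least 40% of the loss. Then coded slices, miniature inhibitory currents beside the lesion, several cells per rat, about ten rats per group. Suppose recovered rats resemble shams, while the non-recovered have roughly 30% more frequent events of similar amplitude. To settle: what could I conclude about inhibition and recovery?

Let's start with what separates our groups. The rats sort themselves, so larger lesions could produce both poorer recovery and altered inhibition. Standardised freezing and the 45% entry criterion limit that variation, but leave room for it. To explain our result, lesion size or recording distance would need to differ systematically between groups, so we should compare those alongside the initial deficits. Even then, the association would stand, although its explanation would change.

Next, what does frequency tell us? More events of similar amplitude suggest more functional inhibitory synapses or more spontaneous release, with little change in the response per vesicle. Could we simply be detecting events better? That would need a consistent recording difference large enough to reveal 30% more events, which is unlikely with coded slices, comparable noise and unchanged amplitudes.

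So, with the rat as our unit, we can conclude that poor recovery is associated with more frequent miniature inhibitory input beside the lesion, probably of presynaptic origin, while recovered rats resemble shams. One terminal measurement cannot tell us whether recovered rats normalised or never changed, and it doesn't measure evoked or tonic inhibition. To claim that inhibition impedes recovery, we would need to reduce it locally during rehabilitation and see reaching improve.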